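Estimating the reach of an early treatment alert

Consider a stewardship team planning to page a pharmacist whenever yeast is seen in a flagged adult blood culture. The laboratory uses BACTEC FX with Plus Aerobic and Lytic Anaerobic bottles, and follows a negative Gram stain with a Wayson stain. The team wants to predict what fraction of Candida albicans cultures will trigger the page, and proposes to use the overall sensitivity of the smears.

Overall sensitivity overstates the reach of this alert, because it is dominated by common bacteria that are easily seen. In this system, both stains fail on at least a tenth of C. albicans isolates, against about a hundredth or less of Staphylococcus aureus isolates. Yeasts, nearly all C. albicans, thus form about half of the isolates that microscopy misses entirely.

The calculation must be made by species. From a year or more of flagged cultures, count the C. albicans isolates seen on Gram stain (A), seen only on Wayson (B) and seen on neither (C):

Fraction triggering the page = (A + B) / (A + B + C).

Expect about nine in ten at best until local counts are available. Repeat the calculation with the first flagged culture of each patient episode, since repeated cultures from one patient can distort the estimate.

The absence of a page must never be taken to exclude candidemia. The team should require subculture and reincubation of all double-negative bottles, and add a second page triggered by yeast growing on subculture.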